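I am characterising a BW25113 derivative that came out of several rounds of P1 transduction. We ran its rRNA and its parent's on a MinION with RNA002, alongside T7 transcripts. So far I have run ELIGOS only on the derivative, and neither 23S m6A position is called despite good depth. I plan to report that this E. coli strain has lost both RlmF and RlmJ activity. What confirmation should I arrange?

Reading each absent call as an inactive enzyme is common, but it assumes that wild type would show both sites. Your pipeline ordinarily detects A2030 and overlooks A1618, along with m4Cm1402 and the three m5C residues. You therefore have a lead on RlmJ and no information on RlmF, although both make m6A.

1. Analyse the parent identically to check this, as reports from other groups are mixed. Set the odds ratio to at least 2.5 and adjusted P to at most 0.00001, refine using known sites, and include five flanking nucleotides on each side.
2. Describe A1618 as undetermined unless the parent shows it.
3. If the parent shows A2030, compare all three error rates. Your derivative has probably lost the mark if it resembles the T7 transcript, and may retain some if it is intermediate. If it resembles the parent, suspect the threshold.
4. Sequence rlmJ and its promoter, then run SELECT at A2030, ideally with knockout and complemented controls.

Losing one site should roughly halve m6A in purified 23S rRNA, but nucleoside mass spectrometry cannot identify which one.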